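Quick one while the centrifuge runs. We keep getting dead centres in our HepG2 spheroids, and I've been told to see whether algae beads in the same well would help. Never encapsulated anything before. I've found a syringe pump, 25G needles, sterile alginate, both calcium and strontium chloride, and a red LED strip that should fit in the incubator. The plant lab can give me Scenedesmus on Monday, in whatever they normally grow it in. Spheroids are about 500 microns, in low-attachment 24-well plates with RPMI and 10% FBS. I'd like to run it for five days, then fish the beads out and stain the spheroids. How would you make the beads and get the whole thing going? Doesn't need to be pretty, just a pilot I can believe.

I'd drip 2% alginate into strontium chloride, which holds up better than calcium in phosphate-rich RPMI. Leave out pen/strep, since streptomycin damages chloroplasts. Ask the plant lab for sterile TRIS-phosphate (TP) algal medium, with 0.75 g/L sodium nitrate replacing the ammonium chloride, which harms mammalian cells.

- Spin the algae at 1,000 g for five minutes, wash twice in sterile saline, and mix into alginate in saline at about 10 million cells/mL.
- Pump through the 25G needle at 0.3 mL/min, about 5 cm above gently stirred, sterile 70 mM strontium chloride. Expect beads of 2 to 3 mm, and raise the needle if they have tails.
- Gel for ten minutes, drain, immediately soak in TP for a full five minutes, then wash once in your medium. Moved straight from strontium into RPMI-based medium, Scenedesmus can look fine but die over several days. Avoid PBS, whose much higher phosphate precipitates strontium and weakens the beads.
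- Add four beads per well in 1 mL, with equal spheroid numbers, and change half the medium on days two and four.
- Light continuously at roughly 30 to 50 µmol photons/m²/s, as algae consume oxygen in the dark. Borrow the plant lab's meter and check that the strip doesn't warm a dummy well.

Ask whether their strain tolerates 37 °C. The soak may not protect every strain in straight RPMI, so give soaked and unsoaked beads four days in your medium under the LEDs before committing spheroids. The plant lab may be able to confirm photosynthesis by Fv/Fm. If even soaked beads bleach, try a heat-tolerant alga such as Chlorella sorokiniana.

Run algae beads and empty beads, each in light and dark, with at least four wells per condition. Shield the dark plate without sealing it. Stain some spheroids on day zero too, because at 500 microns the centres may already be dead, and oxygen won't reverse that. If so, start at about 300 microns.

On day five, lift the beads out with sterile forceps and stain with calcein AM and propidium iodide. Compare dead core size relative to spheroid size, remembering that calcein penetrates poorly, so an unstained centre alone doesn't mean death. Smaller cores only with lit algae would be a result worth repeating.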